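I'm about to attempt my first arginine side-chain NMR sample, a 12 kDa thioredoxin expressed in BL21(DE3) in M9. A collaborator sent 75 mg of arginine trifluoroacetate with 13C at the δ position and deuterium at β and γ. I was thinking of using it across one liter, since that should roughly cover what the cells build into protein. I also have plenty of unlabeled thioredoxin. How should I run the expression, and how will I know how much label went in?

Arginine incorporation in non-auxotrophic E. coli rises sigmoidally with dose. It stays low up to about 40 mg/L, then climbs to more than 85% at 80–120 mg/L. Counting the arginine in new protein gives only about half the requirement, even though arginine inhibits its own synthesis and the medium supplies glucose and ammonium. Much of your powder's mass is counterion, so one liter would probably be poorly labeled.

1. Convert the salt to free arginine by cation exchange, eluting with dilute ammonia. Dry and weigh the product.
2. Let that mass determine the culture volume. Use 80 mg/L, about 0.45 mM, or 100–120 mg/L for a safer margin. For example, 40 mg supports at most 500 mL. If you later buy the hydrochloride, weigh out 1.2 times as much.
3. Add the arginine when the OD600 is near 0.6. Wait 30 minutes, induce, and harvest after about three hours at 37 °C.
4. Collect 1H–13C HSQC spectra of the purified protein and of concentrated unlabeled thioredoxin.
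5. Divide labeled by reference heights for the natural-abundance methyl peaks. Their mean ratio, s, corrects for concentration and scan count.
6. Take the same ratio, R, for each arginine Cδ–Hδ peak, near 43.5 and 3.1 ppm. Your deuterons will move these by about −0.2 ppm in carbon. Skip any whose reference peak is near the noise.
7. Average 0.011 × R/s across residues, where 0.011 is the natural abundance of 13C. This labeled fraction is approximate, since deuteration sharpens lines and can inflate heights.

Do run that check, because experience elsewhere is mixed. If labeling disappoints, or you change strain, density, induction length or solvent, test small cultures over 40–160 mg/L, fit a sigmoid, and take the lowest plateau dose. Spermidine or ornithine might help at low doses, but that is too preliminary to rely on untested.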